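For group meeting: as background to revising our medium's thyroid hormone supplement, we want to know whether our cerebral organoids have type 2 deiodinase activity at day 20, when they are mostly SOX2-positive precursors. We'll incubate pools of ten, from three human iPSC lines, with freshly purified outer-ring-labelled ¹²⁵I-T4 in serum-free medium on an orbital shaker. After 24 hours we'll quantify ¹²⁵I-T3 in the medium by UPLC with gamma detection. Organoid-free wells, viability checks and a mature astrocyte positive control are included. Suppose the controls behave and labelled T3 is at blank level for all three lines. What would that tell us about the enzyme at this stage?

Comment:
With three lines agreeing and the astrocytes making T3, it would be natural for us to say that type 2 deiodinase has not switched on by day 20. Yet T3 in the medium has to be made, survive and get out of the tissue, so we should ask which steps could fail with the enzyme present.

The label itself is a minor concern. Outer-ring deiodination of singly labelled T4 sends about half the radioactivity to iodide and half to T3, but the astrocytes face the same penalty. Access is a little harder to dismiss, because organoids have diffusion barriers and their own transporters. Still, ten small organoids shaken for 24 hours without serum offer plenty of exposed cells, so we would expect limited uptake to shrink the signal more readily than erase it.

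Survival of the product is the serious issue. Early neural tissue is typically rich in type 3 deiodinase, which removes an inner-ring iodine. It would divert our T4 to reverse T3 and convert newly made T3 to 3,3′-T2, potentially before any escaped. Mature astrocytes need not have anything like that degrading capacity, so their success doesn't protect us. We could have active type 2 enzyme and a blank T3 peak in every line. That matters for the supplement, since tissue that cannot activate T4 and tissue that rapidly destroys both hormones call for different changes.

Both inner-ring products can retain our label, so we should resolve reverse T3, T2 and iodide in the same UPLC runs. T2 with iodide above blank would indicate that outer-ring removal had occurred. To attribute activity to type 2, we should also assay sister-pool homogenates with low-nanomolar labelled T4, dithiothreitol, propylthiouracil to block type 1, and excess unlabelled T3 to occupy type 3.

We would report no detectable net T3 release, with type 2 activity unresolved. Masking is unproven, but likely enough that we shouldn't call the enzyme absent.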